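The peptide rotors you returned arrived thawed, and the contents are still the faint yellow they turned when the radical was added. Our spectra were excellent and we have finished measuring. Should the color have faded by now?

No, there's no reason for it to have faded. Nitroxide radicals such as AMUPol are yellow to orange, and a faint yellow is normal at DNP concentrations. They aren't used up by the measurement, and they survive thawing well unless the sample contains a reducing agent such as ascorbate or is strongly acidic. The thaw also has no bearing on the spectra you've already recorded, so you can go ahead with your analysis.

If you'd like to keep the samples, check that the caps are seated and nothing has leaked, then store the rotors in labeled tubes at −80 °C and note the thaw in your records. Should you ever measure them again, first compare a quick microwave on/off pair with your original data. The enhancement is a much better test of the radical than the color, and the shifts and linewidths will show whether the peptide changed while warm.

If you'd rather reuse the rotors, remove the caps and plugs at room temperature, spin the contents out gently into a tube, and rinse with water followed by ethanol. Avoid metal tools, since scratched sapphire can crack during spinning.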